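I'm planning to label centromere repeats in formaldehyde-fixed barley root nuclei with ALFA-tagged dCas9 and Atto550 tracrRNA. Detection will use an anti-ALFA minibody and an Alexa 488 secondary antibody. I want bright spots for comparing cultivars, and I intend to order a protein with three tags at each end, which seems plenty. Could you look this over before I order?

Stopping at six tags could leave you with half the signal available. At fixed Arabidopsis centromeres, this detection gives antibody signal, relative to tracrRNA, that grows nearly in proportion from three tags to twelve. Whether barley behaves alike is unknown, so test it.

Order your 3+3 protein and one with six tags at each end (6+6). Retain GGGGS linkers in the latter, since its performance without them is uncertain, although they add nothing measurable to six N-terminal tags. Skip twelve per end, which looks weaker in Arabidopsis, if only by eye.

Check both proteins on a gel and apply equimolar amounts to one cultivar, alongside a no-guide control. Incubate with minibody at 1:500 and then anti-rabbit Alexa 488 at 1:100, each for an hour at 37°C. At identical exposures, record green, red and background separately, because fading red inflates the ratio.

If falling red explains most of the gain, re-purify or keep 3+3. If green roughly doubles with red and background steady, use 6+6 for every cultivar.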